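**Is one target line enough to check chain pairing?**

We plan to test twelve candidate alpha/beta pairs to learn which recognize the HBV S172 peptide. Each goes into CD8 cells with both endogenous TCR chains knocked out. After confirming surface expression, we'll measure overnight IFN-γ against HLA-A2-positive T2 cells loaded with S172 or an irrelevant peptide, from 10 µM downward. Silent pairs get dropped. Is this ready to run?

**Best answer**

Mispairing with native chains is the usual fear, but your knockout covers that.

You are rejecting receptors on one line's evidence, which can mislead when the cell must make and process the antigen itself and may display too little. That is a possible reason why S172 TCRs can miss HepG2.2.15 yet recognize other antigen-expressing cells.

Your targets, however, receive finished peptide from outside, starting at a generous dose. Neither antigen expression nor processing can limit the display, and peptide recognition is all you are asking about. Run it on T2 as written, keep the pairs that respond to S172 and ignore the irrelevant peptide, and drop the rest.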